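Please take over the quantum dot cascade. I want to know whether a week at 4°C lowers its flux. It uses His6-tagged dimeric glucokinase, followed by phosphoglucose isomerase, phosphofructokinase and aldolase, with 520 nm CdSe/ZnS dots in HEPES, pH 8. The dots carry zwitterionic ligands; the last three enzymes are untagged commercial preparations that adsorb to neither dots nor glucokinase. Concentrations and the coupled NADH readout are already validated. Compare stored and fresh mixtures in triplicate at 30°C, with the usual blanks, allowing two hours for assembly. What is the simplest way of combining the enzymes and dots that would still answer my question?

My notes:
The least work would be to put everything in one tube, so I need to see whether anything argues for staged additions. Order matters when several tagged enzymes compete for the zinc-rich shell and the first arrival takes the available sites. Here only glucokinase binds. The other three stick to neither the dots nor the kinase, so they will stay in solution whenever I add them. Preloading the dots would protect against competition that does not exist.

Could assembly be incomplete, leaving the stored sample an extra week to catch up? Histidine tags generally bind ZnS within minutes when compact ligands leave the surface accessible, and at pH 8 the imidazoles are largely unprotonated. HEPES does not compete appreciably. Two hours should be ample. Washing the conjugates afterwards would only remove the three free enzymes and disturb concentrations that are already validated.

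The dimer deserves more thought, because its two tags could bridge dots into clusters. That depends mainly on the ratio of kinase to dots, which is fixed, and it could happen just as well in a separate assembly step. If clusters grow during the week and cost activity, that belongs to the storage effect I have been asked to measure. The same goes for phosphofructokinase dissociating when cold and dilute. The question concerns the flux of the whole mixture, so I do not need extra arms to identify which component suffers.

I am confident that a single pot will do. I will premix the four enzymes in HEPES, add the dots, mix gently and allow two hours, making three tubes to spend the week at 4°C. On day seven I will make three fresh tubes identically, bring all six to 30°C, mix them and start the reactions with substrate and the readout reagents, alongside the usual blanks. The ratio of stored to fresh NADH rates will give the answer.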